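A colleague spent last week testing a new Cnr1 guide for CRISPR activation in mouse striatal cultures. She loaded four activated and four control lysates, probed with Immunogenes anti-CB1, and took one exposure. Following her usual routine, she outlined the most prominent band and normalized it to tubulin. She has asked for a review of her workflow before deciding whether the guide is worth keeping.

Bands recognized by one antibody can respond differently to increased transcription, even if a knockout removes them all. When Cnr1 is activated in mouse neurons, this antibody's prominent ~33 kDa band generally holds steady, and its weak ~45 kDa band becomes about two to five times stronger. Her routine could therefore lead her to discard a working guide.

Widening the outline would help little, as the large constant signal would swamp the small responsive one. She should make the ~45 kDa band her primary measure and quantify the two separately. For each, she should divide the band-to-tubulin ratio by the average of that ratio in the control lanes. Both results belong in her figure.

The single exposure also needs attention. A series of lysate dilutions will reveal whether the upper band is measurable and the lower one unsaturated, or whether she needs two exposures.

This behavior has not been uniform across labs. Before judging the guide, she should repeat the blot on new striatal preparations and compare with another antibody, such as Cayman's anti-CB1.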